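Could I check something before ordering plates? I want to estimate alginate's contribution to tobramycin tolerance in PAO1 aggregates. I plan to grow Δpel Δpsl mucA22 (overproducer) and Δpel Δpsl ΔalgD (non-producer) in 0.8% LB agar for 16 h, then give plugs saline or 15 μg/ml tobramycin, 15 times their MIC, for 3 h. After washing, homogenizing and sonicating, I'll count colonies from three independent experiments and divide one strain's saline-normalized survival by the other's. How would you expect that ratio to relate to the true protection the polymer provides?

I start with the plate count, which was developed for suspensions in which one cell gives one colony. If mucoid clumps survived processing, I would undercount the saline control more than the sparse survivors and exaggerate protection. Ten viable cells per clump could distort the ratio severalfold. But these strains lack Pel and Psl, and alginate is only weakly cohesive in low-calcium LB, so I expect homogenizing and sonicating to disperse them adequately.

I also wonder about mucA22, which releases AlgU and changes stress responses as well as alginate. To account for a large survival difference, those changes would need to slow killing substantially on their own. Matching MICs argue against altered intrinsic susceptibility, though they cannot exclude tolerance. With an anionic polymer surrounding the cells and a cationic drug, I think alginate is the likelier main contributor.

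I would therefore expect the overproducer-to-non-producer ratio to exceed one and roughly reflect the protection from overproduced alginate at this dose and time. It measures protection beyond that of being aggregated in agar, which both strains share. I would order the plates and check the sonicates under a microscope. A Δpel Δpsl mucA22 ΔalgD strain would tighten the attribution, particularly if the effect is small.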